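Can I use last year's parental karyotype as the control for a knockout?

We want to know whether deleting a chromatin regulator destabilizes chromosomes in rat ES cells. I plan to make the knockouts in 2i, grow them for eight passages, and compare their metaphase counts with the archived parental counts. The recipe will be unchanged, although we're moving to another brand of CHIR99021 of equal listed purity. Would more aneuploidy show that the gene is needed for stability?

No, because genotype and inhibitor source would change together. Changing CHIR99021 source alone can make half or more of rat ES cells aneuploid in a few passages, without visibly affecting growth and despite equal listed purity. You could credit that to your gene.

Make the knockouts in your proven brand, and grow matched control clones alongside them in the same lot.

If you must move, test the brand first. Divide an unexposed, karyotyped parental vial between the two, at 3 µM with 0.5 µM PD0325901. Passage every two days for three or more passages, then score about 55 metaphases per side blind and put a 95% confidence interval on the difference in euploidy. That will usually expose a 25-point decline, though it says nothing about mechanism.

Drop the new brand if it is clearly worse, and remake any clones exposed to it from unexposed cells. Repeat an inconclusive test with a fresh thaw and larger counts. If both sides are poor, troubleshoot the stock, shared reagents and spreads. Stay with your old brand until the new one gives acceptable euploidy and the interval rules out a decline that would compromise your knockout comparison.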